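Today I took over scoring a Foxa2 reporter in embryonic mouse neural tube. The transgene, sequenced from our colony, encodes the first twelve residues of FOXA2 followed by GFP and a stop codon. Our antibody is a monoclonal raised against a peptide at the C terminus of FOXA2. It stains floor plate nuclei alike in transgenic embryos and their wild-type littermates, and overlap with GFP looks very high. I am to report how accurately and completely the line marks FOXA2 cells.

High overlap would be empty evidence if the antibody could bind the reporter, which happens when a retained native fragment includes its epitope. This reporter does retain a fragment, but it comes from the N terminus. The antibody binds the opposite end, which the transgene's product lacks. The normal nuclear pattern in transgenics fits with that. The stain is therefore an independent readout, and ordinary double labeling will answer the question.

1. I'll choose sections at matched axial levels from several embryos and define the counting region anatomically. Selecting only green areas would hide cells that the reporter misses.

2. I'll acquire the channels sequentially as single confocal planes, with a nuclear counterstain to separate the tightly packed cells. The usual single-label and no-primary controls will establish bleed-through and background.

3. I'll fix thresholds before counting, with enough gain to include weak FOXA2 nuclei. Each channel gets scored separately before I merge the calls.

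4. I'll tally cells with both signals, cells with GFP only, and cells with FOXA2 only. Accuracy of labeling is both/(both + GFP only), and completeness is both/(both + FOXA2 only).

5. I'll calculate those fractions for each embryo and summarize the variation between embryos, since sections from one animal aren't independent replicates.

6. I'll record where any mismatches lie. GFP can linger after a gene switches off and lag when it switches on, so disagreement at the edge of the domain may mean something different from a distant patch of green cells.

My report will give the two fractions, the stages and regions they apply to, and the antibody's target region. If the counts bear out the high overlap, I can take it as direct evidence that the line marks FOXA2 cells there. I can start with the slides already stained.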